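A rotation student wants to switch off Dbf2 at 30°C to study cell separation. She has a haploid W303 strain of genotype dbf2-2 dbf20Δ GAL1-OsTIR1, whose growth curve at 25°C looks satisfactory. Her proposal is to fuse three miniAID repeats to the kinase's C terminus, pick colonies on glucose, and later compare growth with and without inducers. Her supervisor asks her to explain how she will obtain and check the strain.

A degron can impair a protein before degradation is ever induced, and an already weakened essential protein may have no activity to spare.

Question 1: What should she expect from her transformation, and would one repeat do better?

She should expect no correct transformants. Without Dbf20, both one and three C-terminal repeats on dbf2-2 are lethal in the absence of galactose and auxin. Any colonies may be mistargeted or carry suppressors.

Question 2: What should she do instead?

She should first introduce and sequence CDC14-TAB6-1. This dominant allele loosens nucleolar anchoring of Cdc14, whose release Dbf2 normally promotes. She can then integrate 3×miniAID-kanMX, select with G418 at 25°C, and verify that the temperature-sensitive mutations remain.

Question 3: Does the rescued strain still respond to induction?

It does, because the bypass is only partial. At 30°C, it should grow on YPD and on galactose alone but fail on galactose plus 0.1–0.25 mM auxin. Its untagged parent, also carrying the bypass, should grow on all three. She still needs a western blot to establish depletion.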